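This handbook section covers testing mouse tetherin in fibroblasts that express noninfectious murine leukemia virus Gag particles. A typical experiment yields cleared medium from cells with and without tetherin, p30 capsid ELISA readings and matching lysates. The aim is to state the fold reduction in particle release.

1. Treat the medium ratio as a probable minimum. Free p30 may dominate when particles are tethered, making the particle effect several times larger.
2. Keep input aliquots and pellet equal volumes (23,000 g, three hours) to separate particles from free antigen.
3. Confirm that pellet and supernatant amounts total the input, because pellet loss mimics restriction.
4. Compare pellet/input between conditions, because evidence is mixed and our cells may differ. Similar fractions justify the medium ratio.
5. Otherwise, divide control by tetherin pellet p30, normalizing to cellular Gag to allow for expression differences.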